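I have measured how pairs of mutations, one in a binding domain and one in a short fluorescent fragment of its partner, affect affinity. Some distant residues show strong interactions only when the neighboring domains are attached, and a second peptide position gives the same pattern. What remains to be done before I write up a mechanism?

Repeat those cycles, plus near-zero controls, in both constructs with a longer, natively extended peptide. Couplings reflect the whole complex and can vanish on extension, despite similar affinity and agreement between peptide positions.

For each length, calculate RT ln[(Kp × Kl)/(Kw × Kpl)] from the protein-mutant, ligand-mutant, wild-type and double-mutant dissociation constants, respectively. Subtract isolated from multidomain values, propagating replicate errors. Credit the neighbors with differences that persist, and describe the rest as ligand-specific. How often length matters is poorly established, so test it before proposing your mechanism.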